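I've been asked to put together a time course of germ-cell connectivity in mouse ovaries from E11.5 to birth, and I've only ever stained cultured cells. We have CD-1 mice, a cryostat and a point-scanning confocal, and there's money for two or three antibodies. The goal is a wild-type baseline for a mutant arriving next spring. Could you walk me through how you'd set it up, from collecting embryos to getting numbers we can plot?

I'd count RacGAP-positive bridges per germ cell in thick cryosections, practicing first at E14.5. TEX14, the usual marker, accumulates gradually, so requiring it can miss half of early bridges and mimic rising connectivity.

- Buy anti-RacGAP (RACGAP1), anti-TEX14 and rat TRA98 for germ cells, from different hosts, and compatible secondaries.
- Collect E11.5, E12.5, E13.5, E15.5, E17.5 and P0 (plug noon is E0.5), using three litters each. Sex the earliest embryos by PCR.
- Fix in 4% paraformaldehyde for two hours cold, sink in 30% sucrose, embed in OCT and cut at 30 µm.
- Block with 5% serum and 0.3% Triton, incubate primaries overnight, then secondaries with DAPI for two hours. Include neonatal testis and no-primary controls.
- Image systematically spaced fields at 63x with 0.4 µm steps.
- Count about 200 germ cells per ovary, blinded, in Fiji. RacGAP also marks midbody remnants, so count only rings joining two germ cells, then score their TEX14 as maturity. Plot litter means for both.

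From about E17.5, cells can stay joined without rings, so counts may understate connectivity. The mutant will still need wild-type littermate controls, because strain affects timing.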